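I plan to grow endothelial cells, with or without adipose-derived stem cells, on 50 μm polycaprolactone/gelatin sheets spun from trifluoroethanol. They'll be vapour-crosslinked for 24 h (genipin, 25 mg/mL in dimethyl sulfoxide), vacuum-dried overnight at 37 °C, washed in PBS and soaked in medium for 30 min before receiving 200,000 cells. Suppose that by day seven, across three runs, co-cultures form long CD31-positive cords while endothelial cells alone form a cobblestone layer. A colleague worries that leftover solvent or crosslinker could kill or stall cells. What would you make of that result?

Trifluoroethanol is volatile, DMSO and free genipin wash out in water, and a 50 μm porous sheet exchanges quickly, so drying, washing and soaking should leave very little. Could a trace still be holding back the endothelial cells unless stem cells rescue them? Then I would expect sparse, rounded or detached cells in the monoculture. A cobblestone layer at day seven is what healthy endothelium forms, and both groups had the same scaffold, so toxicity doesn't explain the difference.

I would read the three runs as showing that the stem cells promote organisation into vessel-like cords, probably through growth factors, matrix and pericyte-like support. Quantify cord length and branching next.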